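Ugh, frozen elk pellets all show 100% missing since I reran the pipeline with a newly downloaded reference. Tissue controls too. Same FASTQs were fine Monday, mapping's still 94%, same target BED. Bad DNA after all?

Your DNA is almost certainly fine, since the same FASTQs worked on Monday. My bet is that the new reference names its chromosomes differently from your BED (accessions versus chr1 or 1), so reads map happily but the caller finds no targets.

Compare the output of `cut -f1 targets.bed | sort -u` with `samtools idxstats control.bam`, then work through these:

- If the names differ but the assembly version is the same, rename the BED's first column using the NCBI assembly report, along with any SNP list or sites VCF. You only need to repeat the calling.
- If it's a different assembly, the coordinates will have moved too, even if the names match. Compare sequence lengths in the old and new .fai files. Lift the targets over, or align about 100 bases either side of each SNP to the new reference, then check alleles and strand.
- If names and lengths match, look for stale indexes or a config path pointing to the old FASTA. Rebuild the indexes, rerun in a clean directory and read the caller's log.

Test the fix on one tissue control. Running `samtools bedcov targets.bed control.bam` should show coverage, and the genotypes should match Monday's.

If you just need results, go back to Monday's reference, and keep its checksum with the BED so they stay paired.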